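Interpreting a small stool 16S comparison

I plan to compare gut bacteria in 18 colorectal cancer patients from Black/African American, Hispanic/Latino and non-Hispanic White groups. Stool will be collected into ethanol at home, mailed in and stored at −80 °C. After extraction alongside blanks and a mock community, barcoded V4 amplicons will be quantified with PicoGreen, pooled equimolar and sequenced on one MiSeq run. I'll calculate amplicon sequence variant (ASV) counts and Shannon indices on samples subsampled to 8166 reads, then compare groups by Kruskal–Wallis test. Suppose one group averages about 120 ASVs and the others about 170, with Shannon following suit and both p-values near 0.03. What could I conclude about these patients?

The first thing I'd ask is what else separates the groups on the way to the sequencer. Extraction and primer biases should largely cancel with one protocol and one run, but time in the post needn't, and your mock community never makes that journey. Still, ethanol at adequate concentration arrests growth and preserves profiles well over several days. Losing roughly 30% of ASVs would take a substantial preservation failure concentrated in one group, which is unlikely with identical kits.

Subsampling also doesn't entirely cancel depth differences, since denoising recovers more rare variants from deeper libraries. However, equimolar pooling gives no reason for depth to track group, and Shannon is fairly insensitive to rare variants. Its agreement argues against that artefact, although two related indices aren't independent confirmation.

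The patients' circumstances matter more. Recent antibiotics, bowel preparation, resection, chemotherapy or stool consistency can shift diversity by this much, and with about six people per group, an imbalance is easy. Those would be real differences in their stool, so they limit the explanation without undoing the observation.

You could conclude that, among these 18 patients, stool bacterial diversity differed between groups, with one showing about 30% lower observed richness and lower Shannon diversity. Kruskal–Wallis is an overall test, so specific contrasts need pairwise follow-up, such as Dunn's test. Show individual values alongside treatment history, and present this as an exploratory association. It wouldn't establish that race or ethnicity causes the difference, that it holds in wider populations, or that it relates to the cancer.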